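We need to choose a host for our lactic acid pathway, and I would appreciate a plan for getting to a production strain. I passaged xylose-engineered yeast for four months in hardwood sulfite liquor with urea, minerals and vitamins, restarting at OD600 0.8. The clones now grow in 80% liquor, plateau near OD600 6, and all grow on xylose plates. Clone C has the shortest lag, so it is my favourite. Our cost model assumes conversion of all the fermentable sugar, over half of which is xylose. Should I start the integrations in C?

Hold the integrations until you have measured the xylose left in each clone's spent liquor. A short lag and growth on clean plates do not show that C uses xylose in your feed, and over half your sugar depends on that.

Xylose comes after the hexoses and acetate. Your low plateau suggests that the cultures may have stopped before reaching it, so four months of transfers could have selected tolerance alone. If a clone does empty the liquor of xylose, use it. Otherwise, evolve a better host as follows.

1. Set up six lines from your populations and the parent, and put most of them, say four, on 10 g/L yeast extract. This is the main change, because it lets them grow dense and spend part of every passage on xylose. Keep the remainder on 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄ and 0.5 g/L MgSO₄·7H₂O, plus vitamins and trace elements.
2. Choose a strength that permits easy growth, around 10-20% for the parent. Supply 20 g/L extra xylose under 30% liquor and 10 g/L at 30-50%. Limit pH drift with 50 mM potassium hydrogen phthalate.
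3. Lower the starting OD600 to 0.1 or less, since crowding protects unadapted cells.
4. Passage at the plateau and verify xylose depletion. Branch persistently stalled mineral lines into extract.
5. Step toward 90% liquor each time lag and final density cease improving.
6. Screen clones from every line in strong liquor with your urea recipe. Some extract-evolved clones should retain xylose use, while others may barely grow. Choose on low residual xylose and high biomass, with lag as a tiebreaker.
7. Integrate the pathway and measure tolerance again, because the lag may lengthen.

Support for this is limited, and nutrition has not been separated from inoculum or oxygen effects. Base the cost model on your finished strain's measured sugar use in the exact plant recipe, especially if that drops the vitamins.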